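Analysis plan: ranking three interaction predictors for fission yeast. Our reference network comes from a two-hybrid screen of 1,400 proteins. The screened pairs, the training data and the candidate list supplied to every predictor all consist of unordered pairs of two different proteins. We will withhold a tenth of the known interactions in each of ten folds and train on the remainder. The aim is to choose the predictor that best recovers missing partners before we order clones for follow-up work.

Two-hybrid data arise when a bait and a prey bind and switch on a reporter. If a screen also pairs each protein with itself, it records homodimers, which are positive far more often than other pairs. A predictor allowed to rank those pairs can then earn high precision while finding few partners, and the two kinds of pair need separate scoring.

Here, every screened, training and candidate pair contains two different proteins. No model can gain from self-pairs, so the standard comparison answers our question without correction.

In each fold, we will remove training pairs from the candidates, rank the rest, and calculate precision as the held-out interactions in the top 200 divided by 200. We will also report the area under the precision-recall curve and the variation across folds. To check for reliance on hubs, we will include a baseline that multiplies the two proteins' training degrees, and break down performance by degree. The best predictor's leading candidates will go to the bench alongside positive and random reference pairs.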